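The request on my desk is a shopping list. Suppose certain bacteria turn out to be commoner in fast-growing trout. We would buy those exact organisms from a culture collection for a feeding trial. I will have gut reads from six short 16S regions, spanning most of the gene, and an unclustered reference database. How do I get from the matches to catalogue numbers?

A top match could send me shopping for an arbitrary member of a tie. Six regions shrink ties greatly, yet in unclustered Greengenes such a panel singles out only about 40% of entries. For our primers and database, I will run in silico PCR, trim to our read length, group identical entries and count those left alone. Then I will fit abundances jointly across regions and report each group's effective number of candidates, the exponential of its Shannon entropy. I will budget from those groups and give purchasing the candidate list for each enriched one.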